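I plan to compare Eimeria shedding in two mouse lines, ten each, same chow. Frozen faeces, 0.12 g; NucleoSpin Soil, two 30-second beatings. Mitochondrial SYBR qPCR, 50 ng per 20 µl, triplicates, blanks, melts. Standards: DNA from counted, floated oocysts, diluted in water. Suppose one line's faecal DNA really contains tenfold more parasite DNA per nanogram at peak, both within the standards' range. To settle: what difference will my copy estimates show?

The tenfold difference is already present in the extracted DNA, so freezing, oocyst breakage and column recovery cannot remove it. Bead beating also shears DNA, but one minute should leave fragments much longer than a qPCR amplicon.

The eluate may carry faecal inhibitors, binding salts or wash ethanol that the water-diluted standards lack. However, the soil kit is designed to remove inhibitors, and both lines share chow, processing and DNA input. A shared delay cancels in the ratio. Even halving the difference would require about one extra cycle of delay in the higher-shedding line alone, which nothing here suggests.

The standards have their own side effects. Tube walls can adsorb dilute DNA from water, and floated oocysts may differ from faecal parasite material in mitochondrial copies recovered per parasite. A constant offset changes only the absolute scale, while losses large enough to distort the ratio substantially should show as a bent or unusually steep curve.

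The estimates should therefore show about a tenfold difference in the correct direction, equivalent to roughly 3.3 cycles at near-perfect efficiency. This is a difference per nanogram of faecal DNA, with absolute values best reported as oocyst equivalents.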